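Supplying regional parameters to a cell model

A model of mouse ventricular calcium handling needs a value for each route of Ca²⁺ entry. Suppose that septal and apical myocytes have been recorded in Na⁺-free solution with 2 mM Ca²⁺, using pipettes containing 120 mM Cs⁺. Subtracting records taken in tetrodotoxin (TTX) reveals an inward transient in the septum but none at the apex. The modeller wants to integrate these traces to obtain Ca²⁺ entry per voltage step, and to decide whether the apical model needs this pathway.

Record both regions again with N-methyl-D-glucamine (NMDG⁺) replacing pipette Cs⁺ before fitting anything or deleting the pathway. Cs⁺ escapes through open Na⁺ channels, and TTX blocks this escape along with Ca²⁺ entry. The existing integrals therefore measure Ca²⁺ charge entering minus Cs⁺ charge leaving. They understate septal entry and can conceal apical entry entirely. K⁺ has the same fault, whereas NMDG⁺ does not permeate.

1. Prepare an internal solution of 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Reaching pH 7.3 takes nearly equimolar HCl, and any overshoot is corrected with Tris base. No ingredient should introduce Cs⁺, K⁺ or Na⁺. Set the measured osmolality just below that of the bath.
2. Bathe all cells in 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl.
3. Hold at −100 mV and test every 5 mV from −90 to −25 mV, which limits L-type overlap. Repeat with at least 10 µM TTX and calculate ΔI = I(control) − I(TTX).
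4. Screen cells individually. If ΔI is outward or reverses at a negative voltage, extend dialysis and check stability.
5. Confirm that the inward current is lost on holding at −50 mV but persists in 100 µM Ni²⁺ and 1 µM verapamil.
6. Calculate moles of Ca²⁺ entering as −∫ΔI dt/(2F), with current in amperes, time in seconds and F = 96,485 C/mol. Normalize current and entry to capacitance, and fit each region across the whole voltage range.

Expect the apex to need a smaller, nonzero amplitude with similar voltage dependence. That expectation rests on sparse room-temperature evidence, so let your own curves set the parameters. They describe entry under Na⁺-free conditions, and unequal amplitudes alone do not justify giving the regions different channel types.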